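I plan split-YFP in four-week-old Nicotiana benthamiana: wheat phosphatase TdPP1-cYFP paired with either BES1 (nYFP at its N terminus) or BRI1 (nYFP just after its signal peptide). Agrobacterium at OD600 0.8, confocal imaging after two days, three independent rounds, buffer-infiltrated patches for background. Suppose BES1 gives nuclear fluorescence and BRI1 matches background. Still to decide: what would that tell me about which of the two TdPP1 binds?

Split-YFP reports proximity only when both fragments occupy the same compartment, so the first step is to locate each tag. TdPP1 is a soluble phosphatase, which puts cYFP in the cytosol and nucleus. BES1 occupies those same compartments. BRI1, however, is a single-pass receptor with its N terminus outside the cell. An nYFP placed just after the signal peptide enters the ER lumen and ends up in the apoplast, whereas the kinase domain that TdPP1 could contact is cytosolic.

Poor BRI1 expression could cause a blank result and is worth checking by immunoblot, but even abundant, correctly delivered receptor would leave a membrane between the YFP halves. Background fluorescence is therefore expected whether or not TdPP1 binds.

The BES1 signal has a different weakness. Overexpressed YFP halves can assemble spontaneously and essentially irreversibly, often enough to give visible nuclear fluorescence. Buffer patches measure only autofluorescence and cannot exclude this.

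The result would thus be consistent with TdPP1 associating with BES1, but would say nothing about BRI1 or any preference between the two. Move nYFP to the cytosolic C terminus of BRI1, confirm expression, and show that this fusion complements with a known partner such as BKI1. Test BES1 alongside an unrelated nuclear nYFP fusion expressed at a similar level, and confirm any positive pair by co-immunoprecipitation.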